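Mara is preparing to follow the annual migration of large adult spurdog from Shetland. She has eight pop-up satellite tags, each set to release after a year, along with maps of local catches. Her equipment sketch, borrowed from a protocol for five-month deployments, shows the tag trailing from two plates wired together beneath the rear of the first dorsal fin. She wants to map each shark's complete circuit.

Question 1. What would a quick approval of her sketch get wrong?

It would assume that a five-month mount lasts a year. Wires can gradually cut through that thin muscle, freeing tags around the sixth or seventh month.

Question 2. What should she change?

She should shift the plates forward and pass the leading wire through the first dorsal spine's cartilaginous base. Dissecting a comparable carcass first shows how to miss the hard spine and vertebrae.

Question 3. Is retention then guaranteed?

No, the evidence is scant. She should check recaptured sharks for displaced wires and early tags for attached plates.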